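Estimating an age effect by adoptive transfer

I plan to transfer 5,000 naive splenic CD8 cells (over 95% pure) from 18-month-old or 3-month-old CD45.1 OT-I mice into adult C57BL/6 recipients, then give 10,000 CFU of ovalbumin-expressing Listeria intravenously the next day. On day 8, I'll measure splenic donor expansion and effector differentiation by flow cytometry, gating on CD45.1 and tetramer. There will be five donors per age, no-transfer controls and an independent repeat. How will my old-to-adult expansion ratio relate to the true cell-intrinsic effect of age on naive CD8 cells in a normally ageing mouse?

My readout counts CD45.1-positive, tetramer-binding descendants, so it combines engraftment, division and survival. Host responders are gated out, and with no intrinsic age effect I'd expect a ratio near one.

Could OT-I give that result by hiding a defect? Its high affinity might override a subtle triggering problem, and a fixed receptor removes repertoire changes. But holding the receptor constant is what separates cellular ageing from repertoire loss. These cells still come from an aged animal and must sustain many divisions. Even a 7% lower yield per division would roughly halve recovery over ten divisions, so a substantial defect in growth or survival should show.

I'd also consider virtual memory cells, which accumulate with age, including in OT-I mice, and proliferate poorly when old. If naive means sorted CD44-low, CD62L-high cells, under 5% of poorly responding contaminants would shift the ratio by only about 5%. I'd match inputs on tetramer-positive cells, since endogenous receptor chains can dilute OT-I expression.

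I expect the ratio to be a reasonable estimate of the intrinsic age effect in truly naive cells, probably near one or modestly below. It applies to strong stimulation and won't capture an old mouse's additional losses from fewer precursors, virtual memory conversion or an aged environment.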